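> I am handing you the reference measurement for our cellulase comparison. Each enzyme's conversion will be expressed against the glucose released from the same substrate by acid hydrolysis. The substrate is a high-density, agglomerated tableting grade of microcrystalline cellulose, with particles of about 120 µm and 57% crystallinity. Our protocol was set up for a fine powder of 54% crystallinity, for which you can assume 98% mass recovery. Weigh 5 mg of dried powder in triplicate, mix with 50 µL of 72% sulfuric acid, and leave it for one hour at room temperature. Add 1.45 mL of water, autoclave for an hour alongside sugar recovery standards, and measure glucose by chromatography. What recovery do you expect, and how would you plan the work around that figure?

The recorded recovery is chromatographic glucose, corrected for degradation and multiplied by 0.90 for the water added during hydrolysis, divided by dry mass. Reaching 98% requires concentrated acid to penetrate and dissolve essentially every particle before dilution. The autoclave step, at roughly 4% acid, finishes hydrolysing dissolved chains but does little to intact cellulose.

The rise in crystallinity from 54% to 57% is too small to matter much and is within ordinary measurement variation. Acid supply is unchanged at 10 µL per milligram. Glucose destruction should resemble that in the existing protocol and is tracked by the standards. Weighing error at 5 mg would mainly add scatter. None of these predicts a systematic shortfall.

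Access to the particle interior is different. Dense 120 µm agglomerates offer less exposed surface and a longer penetration path than fine powder. Cellulose swells into a viscous gel in this acid, so the outside of a particle or clump can shield a dry core, particularly in a tiny volume mixed once and left at room temperature. Tableting grades often disintegrate in water, but that does not guarantee dispersal in a liquid that gels their surface.

Any core remaining after an hour would be largely lost to the measurement. The sugar standards, being already soluble, would look normal, and the triplicates could agree closely. A recovery of 80% would then turn a true enzymatic conversion of 60% into an apparent 75%. Enzyme rankings on this substrate would survive, but absolute conversions would all be inflated.

The expectation is therefore recovery below 98%, with 80 to 90% as a rough guess. Confidence in a shortfall is moderate, and confidence in its size is low. Before any conversions are calculated, one autoclave run should compare the written protocol with the same substrate finely ground and repeatedly stirred in the acid until no particles remain, with the original powder alongside. If both treatments approach 98%, the protocol stands. Otherwise, the fully dispersed preparation becomes the reference once its recovery matches the fine powder, while the enzymes still receive unground material.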